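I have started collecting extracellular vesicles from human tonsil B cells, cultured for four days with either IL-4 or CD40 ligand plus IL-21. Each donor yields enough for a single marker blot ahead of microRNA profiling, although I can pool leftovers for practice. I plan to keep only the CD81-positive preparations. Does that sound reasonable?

A quick CD81 screen could label a whole treatment group as vesicle-free when it merely carries little CD81. Detectable tetraspanins can shift with stimulation: mouse splenic B cells given only IL-4 for a week yield vesicles that blot reliably for CD9, but not CD81 or CD63. That pattern is not established for your species, stimuli or timing, so do not assume CD9 either. Pool leftovers separately by treatment and blot all three markers, at about 10 µg per non-reducing lane, beside processed cell-free medium. Screen donors with whichever is clearly above background in both treatments.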